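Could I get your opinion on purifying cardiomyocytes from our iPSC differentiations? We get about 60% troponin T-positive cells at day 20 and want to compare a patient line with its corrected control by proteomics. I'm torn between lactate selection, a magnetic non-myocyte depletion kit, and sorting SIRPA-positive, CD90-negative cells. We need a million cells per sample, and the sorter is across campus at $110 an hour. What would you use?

I'd use magnetic depletion. It often takes a 60% culture to around 90% or better, at your own bench, without the metabolic stress of lactate selection, which could affect patient and corrected cells differently and confound your proteomics.

Start with about four million cells per sample to allow for losses, and strain them well, because clumps block columns. Use at least three independent differentiations per line, and check troponin T on every purified sample, since unequal purity can masquerade as a disease signature. Wash three times in protein-free PBS before freezing so albumin doesn't swamp the spectra.

If a pilot stays below about 85%, switch to SIRPA/CD90 sorting, allowing roughly an hour per sample. Lactate makes sense mainly if you later need far more cells and the phenotype isn't metabolic.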